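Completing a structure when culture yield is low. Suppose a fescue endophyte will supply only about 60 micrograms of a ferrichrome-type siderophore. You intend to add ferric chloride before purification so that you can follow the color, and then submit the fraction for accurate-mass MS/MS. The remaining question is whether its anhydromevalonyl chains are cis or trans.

The ferric chloride is the detail to watch, because it leaves you fragmenting the complex, which appears to lack the pattern that reveals geometry.

To fix this, strip the metal before submission, testing a little first because the yield is uncertain. Incubate the aqueous fraction with 8-hydroxyquinoline for 30 minutes at 60 °C. After five extractions with chloroform, recover the ligand from the water by C18 HPLC. Request MS/MS of singly protonated ions at 100,000 resolving power, with desferrirubin and desferrirhodin acquired identically.

Trans chains, as in desferrirubin, are signaled by abundant loss of hydroxyornithine (130.074 Da), which must be distinguished from acyl plus water (130.063 Da). Cis desferrirhodin shows little hydroxyornithine loss and few peaks beyond consecutive acyl losses (112.052 Da), which occur in both isomers.

This behavior is established on just one instrument, for those two compounds and trans epichloënin A, and a match cannot vouch for each chain. When the standards contrast sharply and your fraction follows one, record a provisional geometry. In any other case, pool cultures until you have about a milligram for NMR.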